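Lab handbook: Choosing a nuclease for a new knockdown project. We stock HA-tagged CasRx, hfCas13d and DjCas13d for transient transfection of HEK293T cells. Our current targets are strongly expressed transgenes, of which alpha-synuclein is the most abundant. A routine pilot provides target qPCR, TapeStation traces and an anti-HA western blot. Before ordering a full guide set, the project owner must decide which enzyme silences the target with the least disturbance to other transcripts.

1. Exclude no enzyme because of its trace. DjCas13d can dysregulate hundreds of genes with rRNA intact, whereas the cleaner hfCas13d sometimes fragments it. Integrity numbers and loss of Cas13 protein are also unreliable.
2. Use a common backbone expressing untargeted mCherry, because guide-dependent loss of this bystander better reflects transcriptome damage.
3. Transfect alpha-synuclein and non-targeting guides in quadruplicate, since weak targets may reveal no difference. Match the spacers and supply each ortholog's direct repeat.
4. Measure knockdown and image at 48 hours, holding exposure constant so that wells are comparable.
5. Subtract background and calculate retention = targeting mCherry / non-targeting mCherry within each enzyme. This cancels baseline differences between constructs.
6. Among enzymes with similar knockdown, select retention closest to one. Test the enzyme-by-guide interaction by two-way ANOVA to allow for replicate noise.
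7. Compare HA in non-targeting wells, because equal DNA can yield unequal protein. Unless the dirtier enzyme is scarcer, dilute its plasmid with filler DNA and repeat.
8. Confirm ties, critical choices and endogenous targets by triplicate RNA-seq, since the reporter has been validated only with overexpressed targets.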